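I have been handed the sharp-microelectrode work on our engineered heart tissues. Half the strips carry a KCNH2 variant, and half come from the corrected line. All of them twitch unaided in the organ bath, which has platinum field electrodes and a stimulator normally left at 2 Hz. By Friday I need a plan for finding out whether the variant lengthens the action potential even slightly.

I should record each strip unstimulated first. Pacing equalises rate but could hide the difference, probably by triggering beats before the genotypes' late-diastolic voltages drift apart. So I will prespecify spontaneous and paced duration at 90% repolarisation, correcting for two tests, and compare spontaneous beats at overlapping cycle lengths. I also need upstroke velocity and the voltage just before each upstroke. Since 2 Hz may selectively lose strips with long action potentials, I will pace near 1 Hz, slower where possible. Evidence for this masking is limited, so my two recordings will be the check.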